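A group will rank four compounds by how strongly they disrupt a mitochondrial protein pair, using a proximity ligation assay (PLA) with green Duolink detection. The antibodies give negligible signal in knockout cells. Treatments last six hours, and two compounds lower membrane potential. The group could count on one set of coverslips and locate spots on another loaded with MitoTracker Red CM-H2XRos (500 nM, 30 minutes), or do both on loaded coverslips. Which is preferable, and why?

Nonspecific antibody binding is the obvious concern, but the knockout cells answer it. What matters more is that one design takes its numbers from samples carrying an additional label, whose uptake the treatments can change. If such a label affects the readout, each treatment may acquire its own bias, which comparison with a control cannot be trusted to remove.

Here the two depolarizing compounds should leave cells with less dye than the vehicle does. If less dye means fewer spots lost, those compounds would look weaker than they are, and the ranking could be wrong. That relationship is unproven, so the distortion cannot be calculated.

Two sets are preferable, because this MitoTracker, applied before fixation, can decrease PLA counts by an unknown mechanism. For every compound and the vehicle, the group should count dye-free coverslips, using whole-cell projections and a common threshold set from dye-free negative controls. Parallel stained coverslips should supply localization in single planes. They would ordinarily supply mitochondrial content too, but since potential varies here, content should be measured by immunofluorescence on additional coverslips.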